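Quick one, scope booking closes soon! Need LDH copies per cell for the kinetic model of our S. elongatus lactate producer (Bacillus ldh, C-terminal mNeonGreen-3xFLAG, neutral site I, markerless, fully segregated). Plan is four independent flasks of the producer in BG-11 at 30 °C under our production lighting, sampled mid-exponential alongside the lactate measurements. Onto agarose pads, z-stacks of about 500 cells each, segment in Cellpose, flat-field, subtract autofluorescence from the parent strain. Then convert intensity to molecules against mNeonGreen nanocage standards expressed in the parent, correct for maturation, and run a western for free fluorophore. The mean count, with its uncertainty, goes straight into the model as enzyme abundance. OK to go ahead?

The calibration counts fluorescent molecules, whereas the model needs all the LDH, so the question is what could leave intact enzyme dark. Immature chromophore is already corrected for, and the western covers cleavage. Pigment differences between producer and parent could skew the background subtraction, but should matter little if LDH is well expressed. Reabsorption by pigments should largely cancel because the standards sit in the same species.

If the count is sound, is it a count of the right protein? A fluorescent tag can change how much of a protein a cell holds, for example by altering its synthesis or turnover. Neither nanocage calibration nor a maturation correction would reveal that, because the molecules really would be fewer or more numerous. This kind of measurement therefore goes wrong when a tagged strain stands in for an untagged one and its count is reported as the native level.

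Here, the producer being modelled is the strain that carries LDH-mNeonGreen-3xFLAG. The fusion is the enzyme making the lactate, so any effect of the tag on abundance is already part of the system the model describes, and correcting for it would introduce an error. Sampling under production lighting alongside the lactate measurements ties the count and the flux to the same cultures. Full segregation rules out a mixture of alleles, and four independent flasks provide the biological replication.

Book the scope and go ahead as planned. The calibrated mean, with its uncertainty, can go straight into the model as LDH subunits per cell.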